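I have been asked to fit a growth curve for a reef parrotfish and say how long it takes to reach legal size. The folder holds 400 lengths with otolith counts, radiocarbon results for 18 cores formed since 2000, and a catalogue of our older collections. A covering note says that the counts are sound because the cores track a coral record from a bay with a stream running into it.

My curve will inherit any error in those ages, and agreement with a coral only helps if the coral agrees with our fish. I am tempted to assume that the stream makes it read low, but such colonies can read high. In that case matching cores are underaged by offset / |slope|, about two years for 5‰ at 2.3‰ annually, and I would have fish reaching legal size too young.

I will therefore request 25 to 30 dated otoliths from the collections, spread over several sites and three decades. I will mill adult edges about 0.2 mm deep beside the sulcus, regress their Δ14C on formation midpoint, and compare slope and level with the coral.

Next I will date the cores as capture year − count + spawning fraction + half the sampled period. Whichever age shift from −3 to +3 years minimises squared residuals from the otolith line will guide the growth fit, and I will run near ties too. I must also confirm that juveniles inhabit the reference water, or the ages stay unverified.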